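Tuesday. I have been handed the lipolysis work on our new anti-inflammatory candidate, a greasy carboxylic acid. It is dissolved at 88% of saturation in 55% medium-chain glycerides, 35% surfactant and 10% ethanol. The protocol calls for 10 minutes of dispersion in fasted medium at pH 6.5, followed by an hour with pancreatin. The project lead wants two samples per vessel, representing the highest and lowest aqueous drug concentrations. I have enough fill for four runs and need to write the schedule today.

I should take the high sample just before adding pancreatin and the low one about 5 minutes afterwards.

My instinct was that the oil would hold the drug until digestion released it. But fine droplets remain in the supernatant after a benchtop spin, so almost the whole dose may count as aqueous before digestion. Once enzyme goes in, much of it can move into dense oil and precipitate, then partly come back. If I waited an hour, I could measure the recovery and call it the minimum.

That pattern rests on one acid and its salts, and the mechanism is unconfirmed, so I will spend one run checking it.

1. I will run the pilot at the real loading and enzyme activity, sampling during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. I will add a 2-minute point in case the bottom comes earlier.
2. In the other three runs, I will sample at the end of dispersion and at the pilot's minimum.
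3. I will have lipase inhibitor waiting in the tubes, since continued digestion would change the early sample.
4. I will set aside some of each sample unspun and centrifuge the rest at 9,800 g and 37 °C for 15 minutes. My pipette must stay clear of the oil just above the pellet, which would inflate the low value.
5. I will calculate percent aqueous as 100 × aqueous concentration / total concentration, correcting for enzyme and titrant dilution.
6. I will confirm that the high sample is near the total and the low one is well below it. If not, I will return to the time course, because relabelling tubes cannot recover an extreme I missed.

If we later switch to a salt at roughly 10% by weight or more, I must recheck the high point, since oil can then separate during dispersion.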